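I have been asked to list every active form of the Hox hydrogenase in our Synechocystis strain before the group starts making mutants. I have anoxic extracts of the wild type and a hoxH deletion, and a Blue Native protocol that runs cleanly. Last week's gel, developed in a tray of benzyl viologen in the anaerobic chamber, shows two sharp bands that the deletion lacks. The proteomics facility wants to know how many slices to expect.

Which hydrogenase forms stain depends on the hydrogen pressure, because H2 is the substrate and also helps reactivate oxidized enzyme. Our chamber's 3% supplies roughly thirtyfold less than pure gas, so even a major complex could be invisible in that tray. I will seal a fresh gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at the vented station, and keep it under that gas until no new bands appear. I will count slices from that gel, using a matched chamber-gas duplicate only for comparison.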